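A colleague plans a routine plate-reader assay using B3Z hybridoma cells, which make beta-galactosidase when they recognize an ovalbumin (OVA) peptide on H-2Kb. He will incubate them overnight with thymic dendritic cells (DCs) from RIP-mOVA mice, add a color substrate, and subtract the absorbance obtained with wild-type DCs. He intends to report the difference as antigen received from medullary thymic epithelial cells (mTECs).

Color develops when a DC displays OVA peptide, whether it took up the protein or translated it itself. The hybridoma is as blind to that difference as a proliferating OT-I cell, and subtracting wild-type background does not help.

The plan thus depends on only mature mTECs expressing Ova. In RIP-mOVA, however, standard RT-qPCR picks up the transcript in multiple medullary antigen-presenting populations. Antisense RNA is one possible explanation, but real OVA expression remains another.

Before reading any plates, he should sort DCs and mature mTECs and assay Ova RNA, with nontransgenic cells and reactions lacking reverse transcriptase as controls. An epithelial marker will reveal stray mTECs. If only mature mTECs are positive, a DC-driven response indicates acquired antigen, although it does not identify the donor.

If DC signal exceeds carryover, he can try strand-specific RT-qPCR with a no-primer control and in situ hybridization with cell markers, though neither is assured of resolving it. Unless he excludes sense expression in those DCs, he should report the absorbance as presentation and drop the word "received".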